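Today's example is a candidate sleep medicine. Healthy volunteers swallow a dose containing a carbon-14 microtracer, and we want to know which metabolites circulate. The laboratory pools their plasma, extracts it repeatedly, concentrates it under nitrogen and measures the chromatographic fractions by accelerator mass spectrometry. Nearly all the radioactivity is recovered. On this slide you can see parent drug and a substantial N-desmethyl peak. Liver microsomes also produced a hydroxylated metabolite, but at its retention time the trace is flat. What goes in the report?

A hurried report would say that the hydroxylated metabolite does not circulate, and it could be wrong about two compounds at once. An N-hydroxymethyl metabolite can shed formaldehyde on the bench and turn into the N-desmethyl compound. One peak disappears, and the other grows by the amount converted. Recovery cannot warn you, because it follows the label whichever molecule carries it. Nor will LC-MS of that extract help, since the change has already happened.

So what do you do? First, before pooling, put untouched aliquots in the freezer. Second, write down the metabolites seen in vitro, in animals and in earlier volunteers, and what each might decay into. A glucuronide without its hydroxylated precursor is a hint, although it proves nothing alone.

Third, and this is the step to remember, examine plasma you have barely handled. Thaw aliquots spanning the profile, perform one cold protein precipitation without drying, and inject promptly for high-resolution LC-MS alongside the full extract. Look for your whole list, including masses 15.995 Da above and 14.016 Da below parent, and verify retention times and fragments.

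Fourth, divide each metabolite's signal by the parent's and compare preparations. Disappearance after the long procedure points to the procedure. Test for conversion by adding a standard or microsomal incubate to blank plasma and preparing it both ways.

Fifth, where validated assays exist, calculate assay AUC over radioprofile AUC for product and parent across the same interval. A clearly smaller value for the product suggests inflation. Agreement cannot rule out modest conversion, or conversion in both methods.

Finally, choose your words. Before checking, say "not detected in processed extracts." If only fresh plasma shows the metabolite, say "circulating but unquantified," and flag the product peak as possibly containing both. Compounds ionize differently, so numbers need a calibrated, stability-controlled assay. This lesson rests on a single drug, which is why you test your own.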